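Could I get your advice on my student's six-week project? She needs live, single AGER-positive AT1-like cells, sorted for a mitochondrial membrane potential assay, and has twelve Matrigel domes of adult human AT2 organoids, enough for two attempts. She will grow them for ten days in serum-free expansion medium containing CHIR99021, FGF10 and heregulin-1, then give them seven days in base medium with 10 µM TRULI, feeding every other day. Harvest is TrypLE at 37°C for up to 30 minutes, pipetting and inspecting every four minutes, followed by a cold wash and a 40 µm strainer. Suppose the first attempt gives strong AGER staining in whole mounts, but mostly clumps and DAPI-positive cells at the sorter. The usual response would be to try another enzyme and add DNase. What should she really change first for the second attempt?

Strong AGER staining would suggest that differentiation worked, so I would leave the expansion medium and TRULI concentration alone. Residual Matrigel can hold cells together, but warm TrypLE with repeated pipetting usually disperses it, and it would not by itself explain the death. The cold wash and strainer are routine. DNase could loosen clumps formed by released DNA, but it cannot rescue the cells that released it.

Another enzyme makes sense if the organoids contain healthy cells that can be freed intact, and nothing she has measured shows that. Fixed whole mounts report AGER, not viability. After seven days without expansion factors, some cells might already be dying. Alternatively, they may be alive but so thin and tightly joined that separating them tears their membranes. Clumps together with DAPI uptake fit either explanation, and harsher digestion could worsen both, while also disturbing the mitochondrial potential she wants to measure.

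Her assay makes the first possibility especially costly. Even a perfect dissociation would be of little use if a week of deprivation had already altered the mitochondria. I would therefore look for a way to induce AGER while keeping the cells supported, and the simplest candidate is to add TRULI without taking anything away. The risk is that continued Wnt and growth factor signalling could block differentiation.

I could not have worked out which signal wins. The few experimental data on adult alveolar organoids indicate that strongly AGER-positive cells do appear in complete medium with a LATS inhibitor, alongside remaining AT2 cells. The organoids also look healthier and can be dissociated alive, which is very difficult after withdrawal. That advantage is qualitative, so I cannot promise a yield.

She should change the medium first, giving her six remaining domes seven days of 10 µM TRULI with CHIR99021, FGF10 and heregulin-1 all retained. She can keep the same digestion, allowing up to 30 minutes, and sort the AGER-positive cells, most of which will be transitional. I would try one dome first to check for live AGER-positive singlets, and confirm that the sorted cells respond to an uncoupler before trusting their membrane potential.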